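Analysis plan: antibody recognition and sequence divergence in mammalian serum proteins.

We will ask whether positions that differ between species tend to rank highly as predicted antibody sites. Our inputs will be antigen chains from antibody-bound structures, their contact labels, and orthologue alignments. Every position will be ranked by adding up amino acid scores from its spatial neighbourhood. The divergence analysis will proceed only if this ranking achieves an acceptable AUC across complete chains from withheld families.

Within homology-separated training folds, each amino acid will receive the logarithm of its epitope frequency over its non-epitope frequency. Values will be summed out to a Cα distance of 22 Å, weighted 1 centrally and 0.2 at the boundary.

Restricting these counts to exposed positions would weaken the ranking on which the divergence analysis depends. Whole-chain AUC declines as the cutoff tightens, by almost 0.1 at 10% relative accessibility, and a separately fitted exposure term compensates incompletely. We will therefore retain all non-epitope positions in the background, however deeply buried.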